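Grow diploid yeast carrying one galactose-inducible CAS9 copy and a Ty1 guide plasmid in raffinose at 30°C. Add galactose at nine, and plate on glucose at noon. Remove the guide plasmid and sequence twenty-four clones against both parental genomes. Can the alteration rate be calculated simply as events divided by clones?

Comments: Leftover glucose won't delay induction, since the preculture uses raffinose.

Scoring survivors of a harmful treatment can favour cells that evade it. Bacteria repressed from inoculation can show a weakened growth defect, possibly because poorly repressed cells take over. With days of Ty1 cutting, nearly all yeast die, and survivors mostly lack CAS9, probably through the cutting itself. They carry about three alterations, as pulsed cells do, but their effective exposure is unknown.

That takeover needs heavy killing or prolonged competition. Nine to noon is three hours, which over 75% survive, so your calculation is appropriate.

1. Induce and sequence as drafted.
2. Count paired terminal deletions and duplications as single candidate rearrangements.
3. Divide events by clones, and report an approximate rate assuming one division.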